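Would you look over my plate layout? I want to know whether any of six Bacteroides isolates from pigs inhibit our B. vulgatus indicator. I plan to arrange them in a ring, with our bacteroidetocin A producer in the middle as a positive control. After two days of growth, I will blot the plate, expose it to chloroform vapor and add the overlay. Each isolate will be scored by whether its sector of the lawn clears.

Move the positive control to a dish of its own. Bacteroidetocin A producers often leave streaks and patches after blotting and overlay, sometimes far from their spot, so yours could clear the sector of an inactive isolate. Enlarging the ring is not a dependable fix.

Any pig isolate making bacteroidetocin A or B could do the same to its neighbors. Circle the six spots before you blot, then read the lawn as a whole. Do not assign an irregular patch to a sector, or dismiss it because it is not round.

Instead, set up two single-strain plates for each isolate that could have caused it. Take an uninoculated plate through the same blotting, vapor and overlay steps.

If that blank develops holes, repair the technique and repeat. If it grows evenly, read any compact zones as usual, and log the first patch as unconfirmed if nothing clears. Where stray patches reappear only with one isolate, call that isolate inhibitory and keep it off shared plates.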